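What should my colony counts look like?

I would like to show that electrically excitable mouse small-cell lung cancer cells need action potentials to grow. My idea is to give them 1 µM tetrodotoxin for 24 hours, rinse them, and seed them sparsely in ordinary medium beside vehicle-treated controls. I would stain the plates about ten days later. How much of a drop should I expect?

You may see no drop at all. In these cells, a day of tetrodotoxin (TTX) followed by a rinse can increase colony formation, even though leaving the drug in suppresses it. TTX is reversible, so your plates would spend ten days showing what happens after inhibition ends. The cells might fire more on release, or they might tolerate replating better after a rest. Neither explanation is settled.

To ask whether growth needs firing, seed untreated cells, add 1 µM TTX the next day, and keep it present for 10 days, including at any medium change. Run vehicle wells alongside, and give a non-excitable line the same treatments. Resist substituting a three-day viability assay, which misses suppression that the colony assay detects.

With that design, expect fewer colonies from the treated excitable cells and no response from the non-excitable ones. You can keep your rinsed group as a separate test of withdrawal, but base your claim about firing on the wells that contain TTX until staining.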